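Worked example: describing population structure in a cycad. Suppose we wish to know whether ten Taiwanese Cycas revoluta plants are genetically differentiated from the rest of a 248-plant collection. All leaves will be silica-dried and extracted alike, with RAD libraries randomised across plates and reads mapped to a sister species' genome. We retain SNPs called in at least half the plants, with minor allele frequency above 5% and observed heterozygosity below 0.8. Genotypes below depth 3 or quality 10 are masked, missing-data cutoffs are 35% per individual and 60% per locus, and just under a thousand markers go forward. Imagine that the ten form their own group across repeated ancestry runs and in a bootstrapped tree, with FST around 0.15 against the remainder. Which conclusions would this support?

My first question is whether the ten could group together because of their missing genotypes. The filters allow fairly patchy data, and a depth of three will miss some heterozygotes. To manufacture this result, though, the gaps or miscalls would have to be concentrated in these particular plants across many loci. Their leaves are treated like the others and their libraries are randomised, so I see no technical reason for that. Ancestry models and standard FST estimators also generally skip missing calls instead of counting them as shared alleles. Restriction-site mutations could give the ten shared gaps, but those would themselves reflect genetic differences. I would glance at depth and missingness by group, but I wouldn't expect them to explain an FST of 0.15.

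Next I wonder about mapping to a sister species. That loses some divergent loci and can merge repeated sequences, although the heterozygosity filter removes the worst merged loci. All the plants face the same reference, so I expect a modest effect on the exact estimate, with little power to invent a group.

The frequency filter deserves a thought too. Ten plants are about 4% of the collection, so an allele confined to them will usually fall below the 5% cutoff even if fixed. That discards some of their most distinctive markers, so it cannot readily account for their separation, although it makes this panel unsuitable for counting private alleles.

I would conclude that these ten plants are genetically differentiated from the rest of the collection, to a moderate degree, with FST around 0.15 on this marker set. Nearly a thousand SNPs are ample for that, and the ancestry runs and tree agree. The result supports describing them as a distinct genetic group, while leaving open the age and cause of the difference, any reproductive isolation, and their taxonomic rank.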